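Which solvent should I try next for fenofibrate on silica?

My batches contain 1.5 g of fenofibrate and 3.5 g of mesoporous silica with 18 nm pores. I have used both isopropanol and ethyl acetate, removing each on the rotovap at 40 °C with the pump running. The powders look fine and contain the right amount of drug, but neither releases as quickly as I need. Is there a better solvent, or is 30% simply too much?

Evaporating at 40 °C under vacuum is customary, but it can leave fenofibrate crystals and markedly slow release. Change the temperature before the solvent or loading. Keep ethyl acetate, vent the system, and boil it off at atmospheric pressure (77 °C). Only when no liquid shows should you go below 10 mbar for 30 minutes. A hotter bath with the pump running won't do, because vacuum keeps the boiling liquid cool. Heat probably holds the drug in solution while it enters the pores. That explanation is unproven, but you can check the benefit by non-sink dissolution against your existing powder.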